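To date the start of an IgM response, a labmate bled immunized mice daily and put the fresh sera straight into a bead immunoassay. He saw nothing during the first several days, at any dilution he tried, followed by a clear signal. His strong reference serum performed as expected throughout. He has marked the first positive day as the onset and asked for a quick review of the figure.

That onset may be too late. Complement in fresh serum can lower bead readings to between a half and a tenth, concealing faint IgM while a strong reference stays positive. Diluting helps plentiful IgG, but may never reveal scarce IgM. He should give undiluted sera 30 minutes at 56°C and assay them at 1:20, calling positives above the mean plus three standard deviations of roughly 25 negatives heated likewise. Not every lab sees a benefit, so he should compare heated and unheated portions and keep the step only if weak samples stand out better.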